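Fluorescent DNase I is meant to map unpolymerised actin in the tips of growing nerve cells. It also sticks to filament ends and mitochondria, which probably exaggerates the actin in the organelle-rich centre. Careful users therefore report how much staining survives when soluble actin is washed away.

In general, a measurement that answers to several things sets only a ceiling on any one of them.

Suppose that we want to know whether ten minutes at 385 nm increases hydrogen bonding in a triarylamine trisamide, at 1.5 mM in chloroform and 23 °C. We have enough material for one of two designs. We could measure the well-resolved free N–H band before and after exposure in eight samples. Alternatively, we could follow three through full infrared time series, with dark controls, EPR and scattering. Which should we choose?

The first design relies on one such measurement. Loss of free N–H corresponds to the stain's brightness, bonding to the actin, and photo-oxidised species to the other binding sites. All eight samples would err upward together, and could suggest assembly where there is little.

No washout isolates the interference here, and counting radicals underestimates it. A few percent of radical cations can change the spectra of several times that many molecules, apparently by mixed-valence association with neutral ones. After irradiation, free N–H loss gives only an upper bound on bonding, so choose the second design.

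1. Record each spectrum immediately before exposure, and match the dark controls in age and thermal history.
2. Follow the broad 3200 cm⁻¹ and sharp 1566 cm⁻¹ bands as signs of oxidation, despite their resemblance to bonding shifts.
3. Measure radicals promptly against TEMPO, and quote their percentage beside the upper bound without subtracting it.
4. Accept light-driven assembly only when the 3290 and 1655 cm⁻¹ bands exceed those of the dark controls and scattering supports it.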